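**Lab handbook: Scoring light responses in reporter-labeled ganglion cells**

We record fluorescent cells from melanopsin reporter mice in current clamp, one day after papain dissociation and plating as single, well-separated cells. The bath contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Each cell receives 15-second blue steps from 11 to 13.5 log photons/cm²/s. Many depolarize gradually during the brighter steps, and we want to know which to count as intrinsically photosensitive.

These cells are dissociated, so no bipolar cells synapse on them. In intact flat mounts, the same drugs can leave some OFF signaling, producing hyperpolarization during light and a burst afterward. That calls for the GluK1 antagonist ACET (1 μM). Labs differ on this leak, so check voltage before and after ACET if you move to whole tissue. Here the circuit is gone, and ordinary scoring applies.

1. Confirm that the cell touches no neighbor, because isolation excludes both synaptic and gap-junction input.
2. Keep the usual bath and record a stable dark baseline, since drift can resemble a slow response.
3. Subtract baseline from the voltage during the last five seconds of light, when a slow response has had time to develop. Use the lower envelope so that spikes do not inflate the value.
4. Wait for recovery between steps, because melanopsin responses outlast the stimulus by many seconds.
5. Count a repeatable, slow depolarization that grows with intensity as intrinsic, since no other cell can be supplying it.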